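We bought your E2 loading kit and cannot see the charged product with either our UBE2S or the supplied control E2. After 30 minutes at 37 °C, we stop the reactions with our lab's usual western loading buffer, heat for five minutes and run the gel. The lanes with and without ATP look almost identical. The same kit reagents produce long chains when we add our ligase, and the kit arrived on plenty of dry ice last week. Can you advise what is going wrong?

The likeliest cause is your loading buffer. Most western buffers contain DTT or β-mercaptoethanol, which cleaves the thioester between the E2 and ubiquitin, especially on heating. The long chains you see with your ligase show that the reagents are active and E2 charging is taking place.

Please repeat the reaction with both E2s, with and without ATP, for 5 to 10 minutes. Stop half of each in SDS sample buffer with no reducing agent and leave it unheated. Treat the other half as usual. Run the gel promptly, without antioxidant in the running buffer, and leave an empty lane between the sets because reducing agent diffuses sideways.

You should see an ATP-dependent band about 8 to 10 kDa above the E2 that disappears on reduction. UBE2S can also attach ubiquitin to its own lysines, so any shifted band that survives reduction represents self-ubiquitination. The shorter incubation helps limit this.

If the band is still faint, keep DTT carried over from protein stocks below about 0.1 mM, and try a cool Bis-Tris gel, as its near-neutral pH preserves thioesters better. Should the control E2 still show no shift, send us the gel image, buffer recipe and kit lot number so we can investigate.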